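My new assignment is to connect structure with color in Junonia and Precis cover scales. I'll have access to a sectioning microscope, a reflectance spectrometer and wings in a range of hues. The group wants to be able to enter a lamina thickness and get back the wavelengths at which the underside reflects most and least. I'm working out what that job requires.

An ideal film is my starting point, but I can't assume its wavelengths will be right. These scales can have peaks and troughs about 60 nm to the red of predictions from sections. Put the other way, spectra can imply a lamina about 20 nm thicker than the cut edge shows. Since labs disagree about this, I need a comparison on our own instruments.

I'll confirm that both read a known film correctly, then collect spectra and sections from several evenly colored patches of different hues. My model will use an index of 1.56 in air, averaged over the thickness spread and illumination angles.

Small errors in both directions will mean no adjustment. Errors that all lean one way will mean fitting an offset to our measurements, even if the error bands overlap. That is a sensible first try whose accuracy still needs testing. It can't settle whether the scale optics or my inputs are at fault, so I'll record both thickness estimates. I'll adopt the offset only if it improves predictions for patches I didn't fit.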